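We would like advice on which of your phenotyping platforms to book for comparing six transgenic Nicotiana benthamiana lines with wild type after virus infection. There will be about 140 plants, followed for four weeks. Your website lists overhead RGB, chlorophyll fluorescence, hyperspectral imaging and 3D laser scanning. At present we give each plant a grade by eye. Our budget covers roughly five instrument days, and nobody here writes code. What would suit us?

Book overhead RGB, with one day just before inoculation and one in each of the four weeks. It gives objective measures of stunting and yellowing, with the simplest analysis. Confirm that 140 plants fit into a day, that infected transgenics are allowed, and that results come as a spreadsheet.

The others suit narrower aims:

- Chlorophyll fluorescence is worth adding to an early session if symptoms are faint, though dark adaptation slows it down.
- 3D scanning is better if height or leaf curling is the main symptom, or leaves overlap heavily.
- Hyperspectral imaging needs too much specialist analysis for your purposes.

Keep grading by eye for comparison, but score each symptom separately, since a transgene may ease one and leave another, which a single grade can hide. Include mocks of every line, and check virus levels by ELISA or RT-qPCR, since images cannot separate resistance from tolerance.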